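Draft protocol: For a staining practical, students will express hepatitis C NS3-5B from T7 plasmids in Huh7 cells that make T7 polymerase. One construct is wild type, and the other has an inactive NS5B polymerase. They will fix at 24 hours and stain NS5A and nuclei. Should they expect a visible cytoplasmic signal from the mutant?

Comments: A protein is being viewed apart from its usual activity, which can change its arrangement. That matters when plasmid images stand in for replicating cells. Some NS5A mutants cluster from plasmids but not in replicons, although labs' results vary, so mutants that can replicate need checking in replicons beside controls that replicate equally well.

A polymerase-dead mutant, however, has no replicating state to misrepresent. An expression system is required, and protein production here doesn't depend on NS5B. Expect cytoplasmic, membrane-associated NS5A from both constructs.

1. Transfect equal amounts of the two plasmids.
2. Fix, stain and image them with identical settings.
3. Have students record the patterns as localization under T7 expression.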